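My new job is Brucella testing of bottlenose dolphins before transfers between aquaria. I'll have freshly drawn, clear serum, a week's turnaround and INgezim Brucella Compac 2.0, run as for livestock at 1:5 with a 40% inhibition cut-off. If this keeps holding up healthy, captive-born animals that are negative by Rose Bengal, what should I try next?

Spoiled samples would be most people's guess, but these will be fresh and clear. What catches my eye is that a positive here is an absence of colour, judged against a limit borrowed from other species. A test like that cannot tell why its reagent failed to bind, so background from a new kind of sample gets credited to the target.

Here a fifth of the liquid would be dolphin serum, which probably blocks the kit's antibody nonspecifically or by cross-reaction. The error runs towards false alarms, and we could cancel transfers of animals that have never met Brucella. Still, I can't let Rose Bengal overrule the ELISA, because it misses some infected dolphins.

The thing to change is the dilution. With this kit, roughly one brucellosis-free dolphin in four tests positive at 1:5, and about one in fifteen still does at 1:10. At 1:20 those false positives appear to clear without loss of confirmed infections, while 1:40 begins to lose them. The evidence is thin, especially for early responses, so my reports will call the setting provisional. I'll rerun every animal with 5 µL serum and 95 µL diluent per well, keep the 40% cut-off, and refer any that remain positive for follow-up by culture and PCR.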